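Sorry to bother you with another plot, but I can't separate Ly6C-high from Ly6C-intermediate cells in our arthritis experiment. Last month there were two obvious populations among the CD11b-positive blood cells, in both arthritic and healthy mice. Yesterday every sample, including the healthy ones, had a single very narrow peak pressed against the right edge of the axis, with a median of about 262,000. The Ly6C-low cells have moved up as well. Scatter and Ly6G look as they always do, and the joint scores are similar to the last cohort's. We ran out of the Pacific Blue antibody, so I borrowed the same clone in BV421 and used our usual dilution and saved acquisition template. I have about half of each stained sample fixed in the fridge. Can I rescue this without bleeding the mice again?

Yes, very probably. BV421 is much brighter than Pacific Blue, and 262,000 is the top of the scale, so both populations are saturating the detector. Yesterday's files can't be repaired, but your fixed cells can be rerun.

1. Run them today if possible, keeping them cold and dark, since tandem dyes deteriorate after fixation.
2. Using a little of an arthritic sample, lower the BV421 voltage in roughly 50 volt steps until the brightest cells sit around 50,000 to 100,000. The two populations should reappear.
3. Recalculate compensation at the new settings, using beads stained with the borrowed antibody. The Pacific Blue matrix no longer applies.
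4. Check a healthy sample, redraw the gates after excluding Ly6G-positive cells, and acquire everything at those settings. You can compare percentages with last month's, allowing for fixation, but not intensities.

If the signal is still off scale at the lowest usable voltage, ask the core about a neutral density filter or another analyzer. Before the next cohort, titrate the BV421 antibody in twofold steps down from your usual concentration and save a separate template.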